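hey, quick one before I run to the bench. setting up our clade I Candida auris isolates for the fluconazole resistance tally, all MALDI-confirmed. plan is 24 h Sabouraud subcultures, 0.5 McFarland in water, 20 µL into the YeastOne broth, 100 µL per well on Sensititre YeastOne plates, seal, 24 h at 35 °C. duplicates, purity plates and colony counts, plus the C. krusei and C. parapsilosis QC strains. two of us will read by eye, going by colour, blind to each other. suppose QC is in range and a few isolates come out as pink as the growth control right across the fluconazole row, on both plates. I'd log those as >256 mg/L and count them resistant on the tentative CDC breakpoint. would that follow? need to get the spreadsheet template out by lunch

Pink tells us that cells have reduced the indicator, so we need to ask whether a susceptible isolate could manage that across the whole row. Too many starting cells might do it. A 0.5 McFarland yeast suspension holds roughly one to five million cells per millilitre, and 20 µL into 11 mL gives about 2,000 to 9,000 per millilitre. That is a few hundred per well, essentially the intended inoculum, and your colony counts will catch a substantial overshoot.

Next comes trailing. Fluconazole slows growth without killing, and the colour can saturate, so a partly inhibited well might eventually catch up with the control. But a few hundred cells need many doublings to turn a well fully pink, and reading at 24 hours limits that opportunity. Trailing usually shows as a weaker colour change than the control. You are describing equal colour right up to the top concentration, on both plates.

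Then we set the result beside the cutoff. The tentative CDC breakpoint is 32 mg/L or above, so growth at 256 puts the MIC at least four doubling dilutions higher. YeastOne and reference broth microdilution can disagree by one or two dilutions, which would matter for a borderline isolate but should not change this call. Clade I is also overwhelmingly fluconazole resistant, commonly through ERG11 substitutions, so very high values are biologically expected. The familiar concern about YeastOne overcalling resistance in this species mainly involves amphotericin B, whose values crowd its breakpoint.

Could the drug be inactive, or something else be growing? In-range QC argues strongly against spoiled plates, purity plates address contamination, and MALDI covers identity. Sealing limits evaporation, which would tend to concentrate the drug anyway.

So yes, that follows, and I am confident the risk of a false resistant call is low. With the controls passing, log those isolates as >256 mg/L and count them as resistant by the tentative CDC breakpoint. Go ahead as planned and send out the template.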